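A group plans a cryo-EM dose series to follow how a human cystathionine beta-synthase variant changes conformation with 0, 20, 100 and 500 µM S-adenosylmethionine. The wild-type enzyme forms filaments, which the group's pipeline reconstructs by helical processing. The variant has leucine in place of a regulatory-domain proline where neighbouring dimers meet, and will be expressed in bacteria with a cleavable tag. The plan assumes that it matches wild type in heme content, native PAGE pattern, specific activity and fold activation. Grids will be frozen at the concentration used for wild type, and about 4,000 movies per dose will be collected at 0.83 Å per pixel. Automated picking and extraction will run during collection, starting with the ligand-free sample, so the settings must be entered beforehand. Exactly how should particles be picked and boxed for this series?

The wild-type helical settings will work only if the variant reaches the ice as a filament. Tag cleavage should remove most concern about tag interference, and matching heme content and activity would argue against misfolding. Neither establishes assembly, however, because dimers can be active and respond to S-adenosylmethionine.

A matching native PAGE pattern would be more relevant, but it is only assumed, and a gel does not reproduce conditions on a grid. Your substitution sits where dimers join, so at the wild-type concentration it could yield free dimers, short stacks or altered filaments. Ligand binding rearranges that same domain, so the mixture could also change with dose.

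A filament tracer would then miss the small species or select an unrepresentative minority. Tuning it on the ligand-free sample would not protect the later doses.

I would therefore enter reference-free blob picking as the primary route, with diameters of 80 to 180 Å, a minimum separation of about 60 Å and a permissive threshold. Extract in 320-pixel boxes (320 × 0.83 = 266 Å), roughly twice a dimer's length, and bin twofold for 2D classification without helical constraints.

In parallel, run template-free filament tracing at your wild-type width, with segments about every 50 Å in 480-pixel boxes (480 × 0.83 = 398 Å), also binned twofold. Use both routes unchanged at all four doses, removing overlapping picks before comparing populations. Apply helical reconstruction only where classes show a repeat, determining twist and rise afresh.

I think shortened or absent filaments are a substantial risk, though the substitution alone cannot establish that, and I am fairly confident these settings cover either outcome. As one precaution, inspect the picks and classes from the first few hundred movies at each dose, while there is still time to adjust and re-extract.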